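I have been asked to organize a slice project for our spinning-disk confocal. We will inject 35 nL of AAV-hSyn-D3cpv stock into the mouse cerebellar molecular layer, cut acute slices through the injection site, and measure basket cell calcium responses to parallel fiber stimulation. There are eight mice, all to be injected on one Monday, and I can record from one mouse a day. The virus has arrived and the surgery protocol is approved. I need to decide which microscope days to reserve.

Most people would reserve the fourth week, allowing three weeks for expression. I could then be slicing tissue whose labeled basket cells had already died. These cells are bright by days 3–4, but near the injection they may last only until about day 6, or day 12 with mannitol. The damage develops in the animal, so changing microscopes cannot help.

I will therefore count backward from a cautious deadline: day 5 without mannitol, or day 10 with it, taking injection as day 0. Eight daily recordings would have to start by 10 − (8 − 1) × 1 = day 3, which leaves no slack. Two separately injected groups of four, each recorded on days 4–7, are safer. I will get approval for intraperitoneal 15% mannitol, 30 mL/kg, 15 minutes before the virus.

These timings rest on little evidence, so I will first slice pilot mice every two to three days from day 3, looking for beaded axons and swollen somata. My final deadline will fall two to three days before the first damage, however normal resting calcium looks.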